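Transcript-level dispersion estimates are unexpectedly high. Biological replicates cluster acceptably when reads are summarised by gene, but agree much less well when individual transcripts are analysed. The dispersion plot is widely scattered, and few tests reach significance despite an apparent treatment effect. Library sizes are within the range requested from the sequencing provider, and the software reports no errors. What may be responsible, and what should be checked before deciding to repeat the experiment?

The likeliest cause is uncertainty in assigning reads among similar isoforms. Shared reads can be allocated differently in each sample, inflating transcript dispersion while gene totals remain stable. This can often be corrected without new sequencing.

Rerun Salmon with --numBootstraps 100 and --gcBias, import with edgeR's catchSalmon, and divide the counts by the estimated overdispersion before testing in edgeR or limma. If the dispersion plot tightens, ambiguity was the main problem. For isoform usage, try diffSplice (edgeR 4.6 or later) on these counts, since satuRn needs undivided counts and often detects little with three to five replicates. The gain varies between datasets, so check that the t-test P-value histogram is flat apart from a peak near zero. Swish is an alternative that also uses assignment uncertainty, preferably with four or more replicates per group.

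Low counts are the next consideration, since depth adequate for genes is often inadequate for isoforms. Apply filterByExpr after dividing and see whether the remaining scatter is confined to weak transcripts. Isoform work typically wants around 50 million read pairs per sample.

If abundant, distinguishable transcripts also vary, compare RNA integrity, gene body coverage, insert size and intronic read fraction across samples. Uneven degradation or library preparation can disturb isoforms more than genes. Model any batch that is not confounded with treatment, and exclude a sample only for a demonstrable technical fault.

Should significance remain scarce, group indistinguishable transcripts or test splice junctions with rMATS or LeafCutter. Sequence the existing libraries more deeply if counts are limiting, and repeat the experiment only if RNA quality is poor or true biological variation demands more replicates.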